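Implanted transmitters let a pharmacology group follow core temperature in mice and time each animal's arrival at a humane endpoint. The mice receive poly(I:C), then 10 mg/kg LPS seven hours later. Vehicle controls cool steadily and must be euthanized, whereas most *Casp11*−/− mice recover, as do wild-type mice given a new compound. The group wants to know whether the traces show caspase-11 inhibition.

Terminal cooling at moderate LPS doses can require both caspase-11 and TLR4, even after poly(I:C). Blocking either then produces recovery, so the traces cannot identify the target. It follows that the challenge must be strong enough to make TLR4 dispensable. Titrate LPS in PBS around 25 mg/kg, a provisional figure from one colony. Take the lowest dose that reliably brings primed *Tlr4*−/− mice to endpoint while *Casp11*−/− mice still fare better, accepting that only about a quarter may recover. Then test whether the compound protects *Tlr4*−/− animals.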